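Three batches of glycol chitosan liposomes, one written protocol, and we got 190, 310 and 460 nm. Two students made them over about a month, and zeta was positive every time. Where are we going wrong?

My best bet is the mixing step. Addition order, speed and stirring determine how much polymer bridges vesicles, and protocols rarely pin them down. Clusters also read positive, so the zeta sign cannot confirm a good coating. Add liposomes to an equal volume of polymer at a fixed, fast rate, say 1 mL in about four seconds at 1000 rpm, using the same vial and stir bar. With slow addition, vesicles coated early turn positive and may bind the still negative ones arriving later. The best rate depends on the system, so compare size and PDI against a slow drip and a single quick injection.

Next, your ratio may be barely past charge reversal, where small errors in lipid recovery cause large size changes. Try half, one, two and four times the polymer, and work where zeta levels off and size and PDI are lowest, since too much can raise them again.

The stocks may also differ, especially if size rose with date. Dissolve one lot of glycol chitosan overnight, filter it and freeze aliquots. Hold both solutions at the same pH, around 5.5 to 6, because its charge drops steeply near neutrality. Only coat vesicles within 10% of your target size and below 0.2 PDI.

To find the culprit in an afternoon, have both students coat in triplicate from shared stocks while watching each other, then measure at identical dilutions. A gap between students indicates technique, scatter for both suggests a marginal ratio or poor mixing, and agreement points to the earlier stocks or starting vesicles. If technique remains a problem, switch to a syringe pump and T-mixer.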